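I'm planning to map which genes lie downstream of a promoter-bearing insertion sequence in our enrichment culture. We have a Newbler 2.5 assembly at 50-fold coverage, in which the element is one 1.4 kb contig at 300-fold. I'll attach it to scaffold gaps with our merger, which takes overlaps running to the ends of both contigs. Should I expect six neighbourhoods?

Your merger makes one feature compulsory, so ask whether every real join has it. When a defining feature is missing from one class of true cases, that class gets undercounted. Spacecraft dust analysis offers an example: one recording mode omits the sodium peak used to recognise salty ice grains, and phosphate-rich grains, lacking other identifying peaks, probably drop out of the category.

Your depth does suggest six copies, but Newbler has collapsed them, and such a contig often ends in sequence from just one locus. If yours does, the overlaps at the other five will break off early. You could recover one neighbourhood, or none if the two tips come from different loci.

Use local alignments instead. Run BLASTN with the 1,000 bases bordering each side of a gap, starting above 95% identity within the aligned stretch. Keep properly oriented hits reaching into the gap even when the repeat's tip disagrees. After inspecting them, cut off that tip in favour of the unique flank, and merge with the overlap represented once.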